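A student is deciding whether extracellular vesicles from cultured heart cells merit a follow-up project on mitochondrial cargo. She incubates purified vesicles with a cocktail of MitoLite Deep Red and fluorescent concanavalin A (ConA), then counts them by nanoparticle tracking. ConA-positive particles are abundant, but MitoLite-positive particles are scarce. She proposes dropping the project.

The cocktail delivered both dyes at once.

**Why does that matter for her decision?** Co-incubated ConA can nearly eliminate MitoLite detection despite having another target, so the scarcity may be artificial.

**What should she change?** She should incubate with MitoLite alone, trying one hour initially, then add ConA for another hour.

**When can she trust the counts?** Evidence is limited, so she must compare each channel's fluorescent-to-scatter ratio with its matched single stain. Losses beyond replicate variation call for a longer first incubation or less ConA before she decides.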